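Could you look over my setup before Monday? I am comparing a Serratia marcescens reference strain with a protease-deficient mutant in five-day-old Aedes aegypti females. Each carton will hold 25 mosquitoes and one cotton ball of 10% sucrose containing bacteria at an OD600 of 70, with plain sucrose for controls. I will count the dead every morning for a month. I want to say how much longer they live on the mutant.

Deaths in such cartons arise from both infection and lack of clean water, and only your controls escape the shortage. Water may add a few days with the parent but over a week with an attenuated mutant, so your design could understate the gap. Evidence for those sizes is limited, so measure them. Give every treatment a separate, constant supply of sterile water, and keep matched cartons without it. Subtract each treatment's median survival without water from that with it, compare gut loads in case intake falls, and report both conditions.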